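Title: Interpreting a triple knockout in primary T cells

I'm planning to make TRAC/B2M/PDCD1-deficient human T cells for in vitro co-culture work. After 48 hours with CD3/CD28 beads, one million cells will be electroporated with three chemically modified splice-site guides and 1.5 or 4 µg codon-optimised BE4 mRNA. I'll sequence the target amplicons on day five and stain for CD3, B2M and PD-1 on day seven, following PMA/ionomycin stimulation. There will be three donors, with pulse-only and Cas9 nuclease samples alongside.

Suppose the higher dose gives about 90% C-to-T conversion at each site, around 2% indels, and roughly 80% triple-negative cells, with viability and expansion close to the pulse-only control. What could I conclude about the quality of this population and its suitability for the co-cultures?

The DNA and protein results would support each other. About 90% conversion at each splice site is consistent with 80% triple-negative cells, because cells that receive plenty of mRNA tend to be edited at all three loci. Stimulation makes the PD-1 stain informative, with the pulse-only sample showing how much should have been induced. CD3 should likewise be gated against the stimulated control.

Indels of around 2% suggest little double-strand breakage, so translocations should be much rarer than with Cas9 nuclease, although amplicon sequencing doesn't measure them directly. Near-control viability and expansion argue against substantial toxicity from the higher dose.

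Could off-target deamination spoil the co-cultures? BE4 can edit other DNA sites and RNA, and these assays wouldn't detect that. However, the mRNA and editor are largely gone within days, RNA edits turn over, and scattered DNA changes are unlikely to shift the behaviour of a polyclonal population in a short experiment. A recurrent guide-dependent edit would have to hit a relevant gene in a large share of cells, and nothing here points to that.

If the three donors agree, you could conclude that you have an efficiently edited, healthy population suitable for in vitro co-culture. Use the 4 µg dose, describe the cells as roughly 80% triple-negative, and supply a CAR or replacement receptor if the assay requires antigen recognition, since they have lost their own TCR.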